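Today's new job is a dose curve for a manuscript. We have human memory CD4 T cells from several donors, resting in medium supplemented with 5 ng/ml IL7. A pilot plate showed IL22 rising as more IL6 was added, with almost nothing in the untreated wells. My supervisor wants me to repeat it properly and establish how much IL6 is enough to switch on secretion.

"Enough" implies that IL6 needs no help, yet every pilot well contained a second cytokine. IL7 can be nearly silent by itself and still boost a weak IL6 signal. That boost would exist only where the two meet, so no background correction could remove it, and our threshold might be too low. Support for this comes from just one mouse cell line. I have to measure whether it happens in human cells.

My first step is to rinse the cells well and make up both cells and reagents without IL7. Then I can build two curves, one with no IL7 and one with the usual 5 ng/ml, each at 0, 1, 10 and 50 ng/ml IL6. I will watch the submaximal points most closely, since the curves could converge at saturation. Both arms also get anti-CD3/CD28 control wells. Four replicates come to 40 wells per donor, and the IL7-free curve is the last thing I would cut.

Next, I will harvest after a day, assay IL22 and take a live count from each well. I will subtract each curve's own zero-IL6 mean from its other points. The interaction at each dose is then the corrected value with IL7 minus the corrected value without it. I will only believe a positive interaction if it recurs across donors.

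Then I must exclude simple starvation. The gap should persist after dividing IL22 by live cell number, and the control stimulus should still work without IL7. Otherwise I need a shorter incubation or the minimum IL7 that maintains viability, with the threshold described as conditional on IL7.

Finally, the manuscript should say that one day may miss slower enhancement and that rinsed cells may remain primed. If we only want the threshold in IL7-containing medium, the pilot design will do, provided we say so.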